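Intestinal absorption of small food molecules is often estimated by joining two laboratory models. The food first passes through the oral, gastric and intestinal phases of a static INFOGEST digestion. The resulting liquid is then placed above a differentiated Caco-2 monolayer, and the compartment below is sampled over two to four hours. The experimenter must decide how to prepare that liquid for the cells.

Most people first try a 10 kDa filter, because it retains intact digestive enzymes. Yet at 1:10 its filtrate can sharply reduce transepithelial electrical resistance (TEER) despite normal MTT viability, and the leak inflates apparent absorption. Use a 3 kDa membrane and dilute 1:10, reserving 1:5 for foods shown to tolerate it. Laboratories report mixed outcomes, so check each food and exposure time yourself. The after/before TEER ratio and viability should each reach 80% of the corresponding value in medium-only wells. Otherwise, dilute further.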